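Materials with the same name can behave differently, because specifications leave some properties uncontrolled.

Lactoferrin, a milk protein, can inhibit yeasts about ten times more strongly as a dairy powder than as a pure, intact product. Protein fragments probably explain the gap, and matching the products' iron content doesn't close it.

Antimycin A, which blocks respiration, can arrest heart-derived cells when taken from one lot and barely affect them when taken from another. The cause is unknown, and repeating the experiment from the same vial only repeats the oddity.

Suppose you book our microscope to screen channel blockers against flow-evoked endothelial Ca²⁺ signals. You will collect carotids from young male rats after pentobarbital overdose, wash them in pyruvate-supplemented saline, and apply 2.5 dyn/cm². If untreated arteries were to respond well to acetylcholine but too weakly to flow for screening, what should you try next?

All those arteries would share one bottle, identified as loosely as "lactoferrin" or "antimycin", so more rats could simply reproduce its peculiarity. That bottle holds the euthanasia agent, and it could make you abandon a sound assay.

Pentobarbital sold as Pentoject can virtually silence flow signalling through every wash, while leaving acetylcholine responses largely intact. Euthatal spares both, for reasons that remain unsettled.

Confirm that saline is really flowing over the tissue, then prepare the next rats with rising CO₂ and femoral exsanguination, changing nothing else. Nearly all cells should respond if the drug was responsible. Keep CO₂ for the screen, and accept a barbiturate only after that product matches it under flow.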